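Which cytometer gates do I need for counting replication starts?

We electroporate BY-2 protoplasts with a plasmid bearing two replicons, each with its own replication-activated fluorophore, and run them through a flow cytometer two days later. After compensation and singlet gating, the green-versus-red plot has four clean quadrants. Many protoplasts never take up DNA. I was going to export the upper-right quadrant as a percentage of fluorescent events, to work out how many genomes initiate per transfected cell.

With independent Poisson founding, the fraction of red-positive cells that lack green equals exp(−λg), where λg is the mean number of green founders. The reverse holds for red.

Export all three fluorescent quadrants, then: green-only (G), red-only (R) and double (B). Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). Your answer is λg + λr, and green's share is λg divided by that total.

The upper-right percentage alone confuses few founders with lopsided founding. Even linked replicons can start so unevenly that treating them as equal loses about half the total.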